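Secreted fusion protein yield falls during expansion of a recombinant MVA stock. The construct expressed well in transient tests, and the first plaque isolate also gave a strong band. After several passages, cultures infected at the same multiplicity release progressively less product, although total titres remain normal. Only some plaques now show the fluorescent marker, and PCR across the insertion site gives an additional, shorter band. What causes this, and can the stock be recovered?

Non-expressing virus is overtaking the stock, most likely deletion mutants that have lost the marker and some or all of the transgene. They grow faster, so yield falls while total titre holds. Recovery is usually possible while expressing plaques remain.

Run the shorter PCR product beside one from parental MVA and sequence it. A new junction confirms deletion, whereas an exact parental match points to carryover from incomplete purification. If the marker was designed to excise between repeats, its loss alone is harmless, so judge plaques by product expression.

To recover the stock:

- Return to the earliest good isolate, or pick 10 to 20 fluorescent plaques from the lowest passage available.
- Plaque-purify at least three times, keeping clones that secrete full-length protein and lack the short band. Sequence the cassette.
- Freeze a large master seed and keep working stocks within two passages of it.
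- Passage a sample five times, then immunostain plaques for product and MVA antigen. Nearly all should show both.

Repurification should cure parental carryover. If clean clones lose the insert again, rebuild with a moderate promoter such as mH5, remove repeats and long G or C runs by silent changes, and insert between the essential genes I8R and G1L, where deletions extending into the flanks are lethal. A frankly toxic product may need repressible expression during expansion.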